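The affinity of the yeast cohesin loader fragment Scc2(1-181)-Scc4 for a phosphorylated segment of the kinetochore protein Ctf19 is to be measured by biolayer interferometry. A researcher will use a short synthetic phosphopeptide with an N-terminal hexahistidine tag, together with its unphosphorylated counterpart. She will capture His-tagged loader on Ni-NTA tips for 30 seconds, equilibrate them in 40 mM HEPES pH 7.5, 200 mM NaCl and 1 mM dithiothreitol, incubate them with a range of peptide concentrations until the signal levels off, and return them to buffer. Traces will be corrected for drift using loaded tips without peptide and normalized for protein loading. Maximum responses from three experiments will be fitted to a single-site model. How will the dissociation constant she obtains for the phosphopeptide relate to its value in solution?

Biolayer interferometry reports material accumulating on the tip, whatever it binds to. Here the peptide carries a hexahistidine tag, and a 30-second loading will leave Ni-NTA sites free. The peptide will therefore bind the nickel surface directly, as well as any Scc2-Scc4, and may displace some loader. Because His-tag capture is strong and free sites may far outnumber loader molecules, this signal could rival or exceed the small response from specific binding.

The reference tips see no peptide, so subtracting them removes only drift, and normalizing for loading does not help. Surface binding also saturates, so it can give a convincing, reproducible single-site fit. The tagged unphosphorylated peptide should reveal the problem by binding too, although subtracting its response would not reliably recover the true curve.

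She should use untagged peptides with reference tips lacking loader, or immobilize biotinylated peptide on streptavidin tips and titrate the loader. As designed, her dissociation constant will mix peptide-nickel and peptide-loader binding and cannot be taken as the solution value.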